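A metabolic engineer who sees leftover acid in a culture meant to turn it into alcohol naturally assumes that the first enzyme is too slow. Yet a much slower enzyme can give more alcohol in a fermenter. The evidence is thin, but the fast one possibly makes a damaging intermediate more quickly than cells can clear it.

What carries over to other fields is that a poor yield doesn't tell you which side of the optimum you are on.

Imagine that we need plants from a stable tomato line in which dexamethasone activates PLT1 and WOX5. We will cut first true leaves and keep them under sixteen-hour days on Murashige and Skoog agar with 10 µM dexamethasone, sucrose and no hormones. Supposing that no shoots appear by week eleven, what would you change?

Before you reach for more inducer, consider that we are already driving the opening step across the whole leaf, all the time. An early step run too hard can undermine those that follow. For enzyme activity, read induction; for the intermediate, young embryos; for alcohol, plants. Blame weak induction, and you could waste another three months.

What these leaves actually do on such medium is cover themselves with globular structures that never reach the cotyledonary stage. They may compete, or expression may be excessive. Our fermenter can't tell us which, and it can't supply the remedy.

That comes from tomato itself, where inducing one patch gives fewer embryos, but ones that can become whole plants. Load 10 µl alginate beads in medium with 10 µM dexamethasone. Lay fresh leaves on inducer-free agar and try one bead on each upper surface. Look for embryos at about four weeks, harvest them once they have cotyledons, and grow them on without inducer.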